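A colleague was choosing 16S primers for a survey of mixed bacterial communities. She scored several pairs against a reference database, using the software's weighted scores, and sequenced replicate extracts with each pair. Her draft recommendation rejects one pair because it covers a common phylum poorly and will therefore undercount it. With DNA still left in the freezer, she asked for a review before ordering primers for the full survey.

The rejection rests on an untested inference. Coverage is the fraction of database entries that pass a cutoff. In a tube, a group's read share is its starting share multiplied by its fold amplification, divided by the sum of those products over all groups. The flagged phylum could therefore come out too high, perhaps because annealing is permissive, its competitors match worse, or its local members differ from the database.

She should use the leftover DNA for qPCR of total bacteria, the flagged phylum and the dominant groups, checking plasmid standard curves, efficiencies and melting curves. For each primer pair and group, she should calculate read share ÷ (group copies ÷ total copies). Departures above one deserve as much attention as those below, judged against replicate variation, since one inflated group pushes the others down.

She should also rescore with simple mismatch totals. Limited evidence suggests these track sequencing better, which her own ratios can test. The final choice should combine qPCR agreement, richness at equal depth, reproducibility and few organelle reads. Because qPCR has biases too, important disagreements warrant a mock community.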